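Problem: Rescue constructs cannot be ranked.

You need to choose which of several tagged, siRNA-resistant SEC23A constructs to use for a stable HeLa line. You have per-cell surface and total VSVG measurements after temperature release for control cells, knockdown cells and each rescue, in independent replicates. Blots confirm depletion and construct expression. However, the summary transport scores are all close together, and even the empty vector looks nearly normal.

Split the cells by total VSVG fluorescence and judge rescue in the high expressers, restoring any healthy bright cells that were filtered out. SEC23B probably compensates at modest loads, so pooled scores leave almost no defect to rescue, and an inactive construct can pass.

Within each replicate, define high as the control's brightest fifth, divide the remainder into low and medium, and apply those boundaries to every sample. Use unsaturated images and aim for at least 50 to 100 cells per class and sample. Calculate background-corrected surface/total for each cell, then R = sample median / control median for each class. Report all three classes.

First confirm that empty-vector log R(high) is below zero across replicates. Then favour constructs that consistently return R(high) towards 1. Check that VSVG levels within that class are comparable, because a construct that lowers cargo expression can mimic rescue.

Without rescue, R may be around 0.7 at high load and 0.9 otherwise. These are weakly established guides, so measure your own window and check that the ranking survives a different cutoff.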